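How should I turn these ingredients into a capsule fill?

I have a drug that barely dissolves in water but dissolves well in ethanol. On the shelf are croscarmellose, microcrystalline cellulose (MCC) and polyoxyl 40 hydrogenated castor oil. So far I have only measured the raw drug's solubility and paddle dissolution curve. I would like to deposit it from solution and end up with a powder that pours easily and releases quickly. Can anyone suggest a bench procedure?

Most people would knead every solid with the solution and dry the lot together. However, drying a drug with MCC can make release either slower or faster than simple dry blending. I would begin by keeping the MCC out until the ethanol has gone. For ezetimibe, that can roughly double early release, whereas extra surfactant does not rescue material dried with MCC.

1. Dissolve one part drug and 0.25–0.75 parts of your surfactant in minimal ethanol.
2. Knead this with about 2.5 parts croscarmellose alone.
3. Dry for a day at 40 °C, then sieve to roughly 0.3–0.85 mm.
4. Mix in dry MCC until Carr's index, 100 × (tapped density − bulk density) / tapped density, is near 20% or lower. You may need around ten parts.
5. Pick the surfactant level from early dissolution, such as the ten-minute value.

The recipe's evidence is limited to ezetimibe, and labs get conflicting results for unknown reasons. You therefore need two comparators: a dry blend, and your exact composition with MCC added before drying. Use the same granule sieve fraction and run all three in triplicate. Let those curves decide, because a highly soluble, mostly amorphous product can still release slowly.

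If solubility is similar but one batch lags, a matrix effect is possible. Look for aggregates by electron microscopy and for increased cellulose crystallinity by X-ray diffraction. Estimate the latter as 100 × (I22.5 − I18) / I22.5, from intensities at those 2θ angles with copper radiation. Neither sign is a proven cause.

Repeat the comparison if you move to surfactant-free medium, a soluble filler, less MCC or finer granules. Bear in mind, too, that the benefit in vivo may be smaller than in the vessel.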